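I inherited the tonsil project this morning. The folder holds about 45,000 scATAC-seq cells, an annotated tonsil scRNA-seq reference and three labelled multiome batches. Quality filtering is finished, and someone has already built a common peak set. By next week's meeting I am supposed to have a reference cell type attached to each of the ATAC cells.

Using the ready-made peaks is tempting, since the multiome links the assays without shared features. But any one cell misses most peaks, and pooling by gene may improve the labels even after sacrificing distal enhancers. I'll count fragments over gene bodies plus 2 kb upstream, normalize multiome and query identically, and build Seurat's bridge ATAC reduction from those gene activities before projecting the query. I can't assume the advantage holds in tonsil, so I'll rotate the bridge batch, predict the others from ATAC alone, and compare balanced error against peaks.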